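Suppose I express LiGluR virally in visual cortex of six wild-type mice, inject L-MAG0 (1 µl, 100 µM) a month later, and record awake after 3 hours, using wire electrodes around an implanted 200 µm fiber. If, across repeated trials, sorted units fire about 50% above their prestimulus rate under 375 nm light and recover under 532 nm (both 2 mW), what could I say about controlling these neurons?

Your electrodes respond to spikes from any cause, and also to light striking the metal. Photoelectric artefacts, though, tend to be slow deflections or transients at light transitions. They are unlikely to produce a sustained increase in well-sorted units with unchanged waveforms.

The more serious question is what the light would do if LiGluR were absent. Heating at 2 mW should be roughly a few tenths of a degree, and both colours deposit heat, so it is a poor explanation for a 50% increase under only one. Mice do see ultraviolet, and stray light could drive visual cortex through the eyes. But they also see 532 nm well, and green travels much farther through brain tissue. A visual response should therefore generally appear with green too, whereas your units return to baseline. An ultraviolet-selective leak at the connector remains possible, but is less likely and easily prevented by opaque shielding.

MAG could also attach to native proteins. To mimic your result, its glutamate would have to be tethered at just the right position beside a native binding site, which is what the engineered cysteine provides. Native receptors generally lack that arrangement, and free compound should be considerably diluted and hydrolysed after three hours. Without LiGluR, I would expect little change or responses to both colours.

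You could reasonably say that firing is reversibly increased by about 50% in awake mice, with the wavelength dependence expected of LiGluR, which is the likeliest cause. Green ends the added excitation, and you haven't shown silencing or precise spike timing. Nor must every responsive unit express the receptor, since some may be driven synaptically. Firing that stays elevated in darkness after a brief ultraviolet pulse, until green arrives, would strengthen the attribution, as would no response in MAG-injected mice lacking LiGluR.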